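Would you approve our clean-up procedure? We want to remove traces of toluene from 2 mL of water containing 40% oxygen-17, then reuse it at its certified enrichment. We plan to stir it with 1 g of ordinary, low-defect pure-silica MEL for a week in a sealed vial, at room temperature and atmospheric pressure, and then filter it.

Losing precious water into the pores is the usual fear, but filling such hydrophobic channels takes far more than atmospheric pressure.

However, your supposedly inert solid is rich in the very element you have labelled. Even the few molecules that get in can swap atoms with a network whose bonds reopen, so isotope can leave a liquid without its volume falling. Your adsorbent holds about 33 mmol of oxygen against the water's 110, enough to make the certificate an overestimate.

Hydrophobic pure-silica zeolites can exchange 10–50% of their oxygen in a stirred week while looking structurally unchanged. I only suspect this of MEL, but it could lower your water to around 35–39%. Hold off, and run a tenth-scale trial with the same proportions and stirring time. Measure the filtrate's enrichment against untreated water, and look for framework oxygen-17 in the dried solid. If label has moved, use much less adsorbent and reassay the water before reuse.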